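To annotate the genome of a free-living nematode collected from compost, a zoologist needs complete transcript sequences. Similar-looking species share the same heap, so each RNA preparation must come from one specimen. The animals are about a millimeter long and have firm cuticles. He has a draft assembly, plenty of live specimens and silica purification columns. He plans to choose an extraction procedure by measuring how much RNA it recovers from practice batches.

**1. What could a quick choice based on yield get wrong?**

It could approve degraded RNA and produce truncated gene models. In C. elegans, the standard warm detergent and proteinase K lysis can damage RNA substantially without reducing recovery, even when shearing and a column follow.

**2. Which extraction should he try first?**

He should bead-mill undigested specimens, which in C. elegans preserves integrity at similar yield. He can begin with 350 µL of RLT containing 1% beta-mercaptoethanol, one 5 mm steel bead and two immediate 2-minute runs at 20–30 Hz without heating. He then spins for 3 minutes at full speed, adds one volume of 70% ethanol to the supernatant and loads the column.

**3. Can he assume this transfers to his species?**

No, it needs its own pilot. He should assess three batches of roughly 30 animals by fluorometry and capillary electrophoresis, looking for sharp ribosomal peaks and an RNA Quality Number of at least 8. If carcasses persist, he should mill longer or use smaller beads.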